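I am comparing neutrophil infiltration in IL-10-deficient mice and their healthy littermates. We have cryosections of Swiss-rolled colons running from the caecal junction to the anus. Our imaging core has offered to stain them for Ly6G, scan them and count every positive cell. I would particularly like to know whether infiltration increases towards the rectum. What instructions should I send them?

Ask for neutrophil elastase, EpCAM and DAPI, and have the core count elastase-positive cells only after excluding epithelial cells. Ly6G alone could create the very gradient you are seeking: the proximal lining expresses hardly any, while distal colonocytes express it strongly with or without colitis. Raising the threshold will not separate them from neutrophils.

Compare genotypes at matching distances from the anus, and have crypt abscesses scored manually, since signals overlap there. Healthy littermates should have almost no neutrophils at either end. Continuous ribbons of counted cells suggest that colonocytes are slipping through.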